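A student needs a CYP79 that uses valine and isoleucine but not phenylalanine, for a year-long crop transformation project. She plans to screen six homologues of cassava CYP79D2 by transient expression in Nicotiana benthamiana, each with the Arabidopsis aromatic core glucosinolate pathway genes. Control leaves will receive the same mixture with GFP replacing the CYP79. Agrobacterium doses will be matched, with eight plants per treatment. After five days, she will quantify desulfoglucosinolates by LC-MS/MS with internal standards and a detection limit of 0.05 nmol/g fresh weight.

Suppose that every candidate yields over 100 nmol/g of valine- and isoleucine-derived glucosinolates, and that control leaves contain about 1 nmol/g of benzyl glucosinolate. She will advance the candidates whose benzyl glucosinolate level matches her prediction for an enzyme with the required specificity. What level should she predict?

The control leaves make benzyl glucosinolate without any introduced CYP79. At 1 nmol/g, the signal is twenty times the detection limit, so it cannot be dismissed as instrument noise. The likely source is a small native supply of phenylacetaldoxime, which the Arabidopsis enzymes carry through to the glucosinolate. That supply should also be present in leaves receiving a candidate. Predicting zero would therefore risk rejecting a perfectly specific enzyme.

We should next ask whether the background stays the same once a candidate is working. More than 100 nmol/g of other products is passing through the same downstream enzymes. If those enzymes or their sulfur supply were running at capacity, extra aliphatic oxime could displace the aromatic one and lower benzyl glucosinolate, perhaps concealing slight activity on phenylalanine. Nothing in her design rules this out. In GFP leaves the host's trace of oxime has the pathway to itself, whereas with a candidate it shares that pathway with at least a hundred times as much material. Matched doses and eight plants make the control precise, but cannot show how much background survives under that load.

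Suppose only 0.1 nmol/g survives. A perfectly specific enzyme would give 0.1, while one that contributed 0.9 from phenylalanine would match the control exactly. Selecting for a match, or for zero after subtraction, would then advance the wrong enzyme.

She should therefore predict that a specific enzyme may give less than 1 nmol/g, possibly down to undetectable, although these figures cannot fix the size of the fall. A value equal to the control leaves phenylalanine use unresolved. She should shortlist the candidates with the lowest unsubtracted benzyl glucosinolate relative to their desired products. Before committing a year, she should test those in microsomes for oxime formation from phenylalanine alone, with a separate valine assay to confirm activity.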